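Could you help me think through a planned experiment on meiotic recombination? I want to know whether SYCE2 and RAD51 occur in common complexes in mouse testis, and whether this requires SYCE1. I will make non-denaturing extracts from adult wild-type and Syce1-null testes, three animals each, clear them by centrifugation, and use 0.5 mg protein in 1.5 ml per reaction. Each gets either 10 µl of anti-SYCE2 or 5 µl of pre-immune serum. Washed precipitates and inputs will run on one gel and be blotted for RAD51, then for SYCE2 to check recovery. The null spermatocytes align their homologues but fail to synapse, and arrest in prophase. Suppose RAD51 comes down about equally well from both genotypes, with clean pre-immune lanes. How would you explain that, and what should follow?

The informative detail is that the null spermatocytes never synapse. In wild-type extract, anti-SYCE2 might conceivably collect pieces of synaptonemal complex with RAD51 as a passenger. However, clearing removes large assemblies, and the null has no assembled complex to collect. If that route supplied most of the signal, RAD51 recovery would fall sharply in the mutant, so similar recovery argues against it.

The straightforward explanation is that SYCE2 and RAD51 share soluble complexes that require neither SYCE1 nor synapsis. This would fit SYCE2 associating with recombination machinery before the central element is fully built. Express RAD51 relative to its input and to recovered SYCE2, and avoid reading much into exact equality, because arrested testes are enriched for early prophase cells.

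Next, I would perform the reciprocal precipitation, with matched serum volumes, and stain spreads to locate any overlapping SYCE2 and RAD51 foci in the null. Nuclease treatment and binding assays with purified proteins would then establish whether the association involves DNA, another protein or direct contact.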